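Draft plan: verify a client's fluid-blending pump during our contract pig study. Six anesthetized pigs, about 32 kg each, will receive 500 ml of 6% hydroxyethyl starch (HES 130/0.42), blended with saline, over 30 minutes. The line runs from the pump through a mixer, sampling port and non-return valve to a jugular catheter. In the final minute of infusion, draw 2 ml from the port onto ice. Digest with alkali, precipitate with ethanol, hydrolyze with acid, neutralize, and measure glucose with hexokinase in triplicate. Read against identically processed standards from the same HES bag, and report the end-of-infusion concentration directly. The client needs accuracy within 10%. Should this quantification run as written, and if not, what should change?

We should first be clear about what reaches the tube. In a pig, amylase cuts HES and the kidneys clear the small fragments, so circulating polymer soon stops resembling the bag. But our port sits upstream of a non-return valve, and we sample with about 17 ml a minute flowing toward the animal. We are collecting starch and saline, so plasma glucose, amylase and protein have no realistic route in.

The chemistry looks more worrying, because acid hydrolysis leaves the hydroxyethyl groups attached and the hexokinase assay essentially sees only unsubstituted glucose. Against glucose standards we would read well low. Our standards come from the same bag, though, so they have the same substitution and give the same fraction of measurable sugar. Losses during digestion and hydrolysis cancel for the same reason.

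Could blending change the ethanol recovery? Saline doesn't alter the polymer's size distribution, and the stock is already in a roughly isotonic carrier. Solubility losses would matter at trace concentrations, but even a tenfold dilution leaves us 6 mg/ml. That is ample for precipitation and detection, and the few percent of scatter we would expect from handling fits within the client's 10%.

That leaves whether the sample represents what we report. The port follows the mixer, and by the final minute nearly 500 ml has flushed out the priming fluid. Our 2 ml amounts to about seven seconds of flow, so it couldn't establish the average over half an hour, but we are only claiming the concentration at the end.

Let's run it as written and report the end-of-infusion concentration directly. Samples and standards contain the same unmetabolized polymer and go through the same processing, so we can be confident that the method is suited to the 10% requirement.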